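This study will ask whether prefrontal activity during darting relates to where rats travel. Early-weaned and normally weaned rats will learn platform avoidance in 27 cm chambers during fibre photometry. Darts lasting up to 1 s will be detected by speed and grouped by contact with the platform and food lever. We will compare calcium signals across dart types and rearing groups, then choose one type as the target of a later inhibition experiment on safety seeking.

The neural comparisons and the choice of target both inherit the dart labels. Labels drawn from onset to offset locate fast movement without establishing its origin or destination. In this task, a further second of track on each side can render a large group difference in one-goal darts undetectable and expose different ones. We will therefore carry two sets of labels through the whole analysis.

1. We will fix the speed threshold and zone boundaries, then detect darts once. Counts and peak speeds will come from these unextended events.

2. Each dart will be classed as platform only, lever only, both or neither, using its own frames.

3. Each will be classed again using positions from 1 s before onset through 1 s after offset. We will tabulate the changes of class within each rearing group.

4. We will calculate class shares per rat and apply the same group comparison to both sets.

5. We will fit the calcium model twice, once per set. The photometry interval will stay fixed so that only the labels differ.

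6. Before describing any dart as part of a run to safety, a scorer blind to group will confirm on video that it falls within one uninterrupted movement from lever to platform. Wider labels can only retain or gain zones, and are not presumed more accurate. A gained zone could reflect a trip that the threshold cut short, or a separate visit close in time.

7. We will publish the behavioural and neural results under both windows, listing the conclusions that hold and those that change.

An association found under only one window will be described as specific to that window. We will choose the inhibition target with both analyses in hand, and will call it travel to safety only where step 6 supports that description.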